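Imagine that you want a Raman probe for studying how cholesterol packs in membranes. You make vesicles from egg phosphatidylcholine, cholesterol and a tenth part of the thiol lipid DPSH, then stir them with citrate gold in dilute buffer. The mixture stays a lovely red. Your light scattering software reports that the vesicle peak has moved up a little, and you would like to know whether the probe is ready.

Probably it isn't. That fitted peak can climb by 15 nm while the gold floats free. Sulfur has to touch gold to bond with it, and DPSH carries a negative phosphate. Citrate gold is negative too, and dilute buffer does little to screen the repulsion.

So measure the zeta potential, and if it is negative, make your vesicles positive first. Replace some phosphatidylcholine so that DOTAP is a quarter of the lipid mass, and confirm that the sign has flipped. Add 100 microliters of vesicles at 3 milligrams per milliliter to 220 microliters of stirring 12 nm colloid, about millimolar in gold atoms. Give it two hours at room temperature. With cholesterol present, treat those amounts as a first guess.

Now read the whole distribution against bare vesicles and gold alone. Free gold pulls the Z-average down and the polydispersity up. Attached gold adds roughly two particle diameters, leaves one narrow population, and moves the background-corrected plasmon peak toward the red. Is the attachment covalent? DOTAP attracts gold unaided, so you cannot say without a thiol-free control.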